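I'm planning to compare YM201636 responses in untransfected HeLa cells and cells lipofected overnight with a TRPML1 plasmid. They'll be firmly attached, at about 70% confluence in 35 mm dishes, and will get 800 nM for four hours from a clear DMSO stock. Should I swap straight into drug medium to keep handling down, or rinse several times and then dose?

People usually fear losing cells during rinses, but well-attached HeLa cells tolerate gentle ones. What matters more is that your two groups differ in what has been in the dish, as well as in what they express. Traces of an earlier treatment can interact with a later one, making a difference in chemistry look like a difference in biology.

In your case those traces are transfection reagent, and bench experience is that YM201636 precipitates readily with such reagents, although the reason is unknown. Your transfected cells could see less dissolved drug, and TRPML1 would appear to rescue them. A clear stock is no protection, as the precipitate forms in the dish. Nor would a few vacuoles reassure me, because 100 nM, an eighth of your dose, already has mild effects.

Take the second option. Wash every dish at least three times with about 2 mL of warm complete medium, then add drug diluted in fresh medium and start the clock. Three is a working precaution and hasn't been optimised, so inspect for particles after dosing and before imaging, against a transfected vehicle control. Include a mock-transfected dish too. If it responds less than the untransfected one, or you see crystals, repeat with more washes at the same dose.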